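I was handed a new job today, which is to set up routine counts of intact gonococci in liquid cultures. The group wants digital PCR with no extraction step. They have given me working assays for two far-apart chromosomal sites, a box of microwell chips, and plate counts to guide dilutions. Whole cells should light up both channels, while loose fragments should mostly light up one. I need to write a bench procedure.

The readout assumes that each cell reaches its well in one piece, so what does it touch on the way? Ordinarily I would stir it into master mix. But gonococci lyse in alkaline conditions, including PCR reagents, and I would be turning some of my cells into free DNA. I could add them last and rush, but they would still be exposed while their DNA could spread.

So I will change the order. I will partly fill the wells with cells in fresh, PCR-compatible medium, about one per ten wells. Concentrated mix goes in second, reaching 1x, and oil follows immediately. Lysis then keeps both sites together. Cycling starts with 10 minutes at 95°C.

My cell total is the well count times ln[q0/(qA × qB)], using the fractions lacking both signals, signal A and signal B.

First I must test whether these chips take two additions. Otherwise I need different chips or a hold-time series to validate premixing. I cannot say how much I gain over rushing, so I will compare both with plates.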